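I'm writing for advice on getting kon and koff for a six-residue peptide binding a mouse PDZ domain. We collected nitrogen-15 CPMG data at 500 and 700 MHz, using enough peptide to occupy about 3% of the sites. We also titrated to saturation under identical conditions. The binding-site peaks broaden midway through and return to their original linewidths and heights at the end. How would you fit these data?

Use the ordinary two-state fit with equal free and bound R2.

That assumption causes trouble when a complex exchanges among bound conformations. The extra bound-state relaxation pushes the fitted population down and Kd up, even though the shifts come out correctly. The warning is binding-site peaks that remain weak near saturation, and the remedy is to fix the population from the titration and float bound R2. Your peaks recover fully, so you have no need for that. Broadening midway is expected from exchange between free and bound protein.

1. Fit both fields with the Bloch-McConnell equations. Float a shared kex and bound fraction pB, one |Δω| in ppm per residue, and one R2 per residue and field.

2. Calculate Kd = (1 − pB)(L/pB − P), using total peptide L and total sites P.

3. Compare Kd and |Δω| with the titration as a routine check.

4. Report koff = (1 − pB)kex and kon = koff/Kd, with errors that include the uncertainty in your concentrations.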